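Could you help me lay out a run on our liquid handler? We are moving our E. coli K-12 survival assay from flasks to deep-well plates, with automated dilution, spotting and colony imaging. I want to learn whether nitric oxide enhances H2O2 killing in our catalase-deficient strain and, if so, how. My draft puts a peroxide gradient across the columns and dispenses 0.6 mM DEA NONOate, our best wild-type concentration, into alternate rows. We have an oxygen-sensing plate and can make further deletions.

The most important change is to give the donor its own gradient, running downward. Respiratory blockade, which promotes Fenton damage, is complete near 0.03 mM donor. Your 0.6 mM excels in wild type because it also inhibits catalase. In the mutant, that advantage disappears, and protection by excess nitric oxide can cancel the remaining sensitization.

1. Make 0.06 mM donor with 0.5 mM H2O2 your priority condition, even if that donor dose was weak in wild type. This peroxide level alone should be roughly bacteriostatic.

2. Program blocks of sixteen wells, crossing 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Use an independent exponential culture for each block. Treat for 45 minutes at 37 °C in LB buffered to pH 8, then dilute and spot.

3. Calibrate the range, because pH and gas loss alter exposure. Matching your assay's volume and sealing as closely as possible, find the lowest donor dose that stops oxygen consumption. Cover that dose through about five times as much.

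4. Convert counts to surviving fractions, S, and compute I = log10[S(both) / (S(donor) × S(H2O2))]. Negative values mean sensitization, and positive values mean protection. Plot I against donor dose, allowing the curve to turn. At 0.5 mM H2O2, expect sensitization at 0.06–0.15 mM and little or none at 0.6 mM. With strongly lethal peroxide, high donor may improve survival.

5. Test the pathway in the catalase-deficient background. Removing flavin reductase (fre) should nearly eliminate low-dose sensitization. Removing both NADH dehydrogenases (ndh and nuo) should cause hypersensitivity to peroxide alone, with both low and high donor now protecting.

Conclude that no detectable target remains only if sensitization is absent throughout the grid. These expectations rest on one strain background and medium, at peroxide levels well above physiological estimates. Iron binding may explain the protection, but that is unproven.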